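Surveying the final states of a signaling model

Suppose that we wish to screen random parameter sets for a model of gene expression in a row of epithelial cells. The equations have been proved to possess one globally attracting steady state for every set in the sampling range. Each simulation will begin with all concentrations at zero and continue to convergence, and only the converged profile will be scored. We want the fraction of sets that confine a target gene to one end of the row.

The choice of initial state matters when it can change the quantity being scored. The von Dassow segment polarity model is a case in point. It can support several stable patterns, and a screen that starts ci, ptc and their proteins at zero overlooks most parameter sets capable of the desired one. There, the remedy is to solve that subnetwork's steady state for each set and use it as the start outside the en stripe.

The epithelial model, however, has a single steady state that attracts every trajectory. For any given parameter set, a run from zero and a run from carefully calculated levels end at the same profile. They may take different routes and different lengths of time, but neither enters the score. Even if some of these genes are already expressed in the real tissue, preloading them cannot turn a failure into a success.

The planned procedure is therefore correct. Draw each set, start all species at zero, integrate to convergence, and divide the number of correctly confined profiles by the number of sets drawn.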